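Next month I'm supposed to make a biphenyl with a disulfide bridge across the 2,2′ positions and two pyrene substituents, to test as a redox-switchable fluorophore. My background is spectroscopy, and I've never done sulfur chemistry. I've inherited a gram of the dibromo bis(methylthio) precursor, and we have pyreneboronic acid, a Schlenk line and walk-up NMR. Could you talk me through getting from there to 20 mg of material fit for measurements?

I'd do a double Suzuki coupling, remove the methyls, then oxidise to the disulfide. Demethylation is the risky step, because hot thiolate can expel one sulfur and close the biphenyl to an aromatic dibenzothiophene, which won't switch. Near 160 °C, that may well be your main product. Coupling comes first because free thiols poison palladium. Allow three weeks, and treat these as starting conditions.

- Couple 300 mg of precursor with pyreneboronic acid (2.6 equivalents), Pd(PPh3)4 (5 mol%) and potassium carbonate (6 equivalents) in 15 mL of degassed 4:1:1 toluene, ethanol and water, at 85 °C overnight under nitrogen. Purify on silica.
- Try demethylating 20 mg with fresh sodium tert-butylthiolate (10 equivalents) in 0.8 mL of dry DMF under nitrogen, starting near 110 °C. Cooler conditions aren't guaranteed to keep both sulfurs, so check worked-up aliquots early and often by soft-ionisation MS: dithiol 618, disulfide 616, dibenzothiophene 584. All three lack the methyl singlet near 2.4 ppm, but a new, strongly deshielded aromatic signal suggests dibenzothiophene.
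- Use NMP if it won't dissolve. If it stalls or loses sulfur, try the less hindered sodium ethanethiolate before more heat. Avoid dissolving sodium, which reduces pyrene. Scale to 100 mg only once both sulfurs survive.
- Cool, acidify with dilute HCl, extract and wash well. Dilute the crude dithiol to about 1 mM in dichloromethane, add a little triethylamine, then iodine until its colour just persists. Wash with thiosulfate. Dilution favours ring closure over oligomers.
- Run a column and recrystallise, trying toluene and ethanol first. Even 35% over demethylation and oxidation gives you over 30 mg.

Have a synthetic colleague join you for the first demethylation. Acidification releases tert-butylthiol, which smells like a gas leak, so work in the hood, vent through an empty trap into bleach and warn your neighbours.

Confirm the product by NMR and high-resolution MS. A missing SH signal fits either ring, but only the disulfide is reduced by borohydride. Watch for fluorescent contamination, because the disulfide may be dim enough for traces of pyrene, dibenzothiophene or methylated precursor to dominate. Check by HPLC with fluorescence detection, compare excitation and absorption spectra, and recrystallise until the emission stops changing. Store it cold and dark.

Keep 10 mg of the methylated intermediate as a non-switching control. For switching, try tributylphosphine in degassed wet THF, keeping oxygen levels consistent because it quenches pyrene.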